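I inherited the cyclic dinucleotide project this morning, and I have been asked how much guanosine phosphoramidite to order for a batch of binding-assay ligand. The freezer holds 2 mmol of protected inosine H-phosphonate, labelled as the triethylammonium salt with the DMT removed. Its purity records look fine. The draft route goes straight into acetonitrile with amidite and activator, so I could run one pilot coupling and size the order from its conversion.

A hurried estimate could mistake undissolved salt for low reactivity, and I would order amidite to fix a problem that even extra or different activator leaves untouched. I should keep the acid and pyridine treatment, DMT or not. Per mmol, I will stir the salt for 10 minutes with 12 mL of dichloromethane, 10 equivalents of water and 12 mL of 6% dichloroacetic acid in dichloromethane. Then I will add 18 equivalents of pyridine, evaporate, and co-evaporate three times with dry acetonitrile, without washing. Precedent is slim, so I will confirm dissolution before piloting 1.3 equivalents of amidite with no activator.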